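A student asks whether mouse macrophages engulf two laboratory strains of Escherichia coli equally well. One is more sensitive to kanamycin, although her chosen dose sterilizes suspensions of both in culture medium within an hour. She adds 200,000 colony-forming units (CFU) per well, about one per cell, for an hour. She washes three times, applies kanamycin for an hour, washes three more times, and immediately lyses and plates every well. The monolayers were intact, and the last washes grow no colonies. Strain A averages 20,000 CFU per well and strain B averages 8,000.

**Question 1. When does unequal kanamycin sensitivity distort a macrophage experiment, and does that apply here?**

The trouble arises when an aminoglycoside stays on the cells for hours after the initial kill, as it often does in survival experiments. Macrophages take it up by pinocytosis, and even a low dose can then reduce intracellular counts, especially those of the more sensitive strain. Such experiments call for thorough washing, antibiotic-free incubation and plating of supernatants.

This student lysed every well immediately after a one-hour kill. There was no prolonged incubation with the drug, so the cause of that distortion is absent. Her counts can be read in the ordinary way, as estimates of uptake.

**Question 2. How should she calculate the result?**

She first confirms that the colonies represent internalized bacteria. Her dose kills both strains in the time allowed, the final washes are sterile, and the monolayers were intact, so the routine checks are satisfied.

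She then uses percentage uptake = 100 × lysate CFU / inoculum CFU. For strain A, this is 100 × 20,000 / 200,000, or 10%. For strain B, it is 100 × 8,000 / 200,000, or 4%. Dividing the first by the second shows that uptake of A is 2.5 times that of B.

**Question 3. What should she do next, and what may she conclude?**

She should repeat the same protocol on independent days, plating each inoculum to obtain its actual count. She should calculate uptake for each strain on each day and report the ratio with a confidence interval, treating days as the replicates. If the difference holds, she can conclude that strain A is taken up more readily, as measured by viable bacteria recovered. Her question requires no change to the antibiotic step and no additional incubation.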